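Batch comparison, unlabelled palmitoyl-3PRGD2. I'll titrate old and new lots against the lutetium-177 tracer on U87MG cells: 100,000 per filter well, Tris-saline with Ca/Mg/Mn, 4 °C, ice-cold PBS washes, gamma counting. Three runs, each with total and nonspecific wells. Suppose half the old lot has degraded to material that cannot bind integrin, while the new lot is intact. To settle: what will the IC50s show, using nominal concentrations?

The tracer reports how much binding-competent competitor is in each well. Material that cannot bind integrin adds to the nominal concentration but displaces nothing. At any nominal dose, the old lot therefore supplies half as much active peptide as the new one, and I need twice as much of it to reach the same displacement.

Does leaving out albumin matter? In blood, albumin would bind the palmitoyl tail and lower the free peptide concentration, so this buffer could overstate potency in vivo. But I am comparing two lots of the same active molecule in the same buffer. There is no albumin to sequester either, and adding it would be expected to shift both curves by about the same factor. It has no bearing on the ratio, so the buffer can stay as it is.

Tracer concentration, cell number, divalent cations and washing are also shared. They influence the absolute IC50, which I cannot predict from these details, but cancel between lots. Working at 4 °C limits internalisation and further breakdown during the incubation.

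For each run, I will subtract nonspecific counts, express binding as a percentage of specific binding without competitor, and fit against log nominal concentration. The curves should have the same slope and upper plateau, and both should fall to the nonspecific level given enough peptide. A twofold difference is about 0.3 log units, which is modest but should be visible with closely spaced dilutions and both lots run side by side. I will compare the paired log IC50s across the three runs.

The old lot will show a parallel rightward shift, with an IC50 about twice that of the new lot. If the new lot gives 10 nM, for example, the old will give about 20 nM, although its surviving molecules bind just as tightly as before.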